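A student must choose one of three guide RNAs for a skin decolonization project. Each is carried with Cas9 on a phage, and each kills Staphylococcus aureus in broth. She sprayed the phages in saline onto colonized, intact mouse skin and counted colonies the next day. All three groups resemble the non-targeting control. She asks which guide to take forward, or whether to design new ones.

**What produces a drop in these counts?** Bacteria must receive the DNA and then make Cas9 and its guide. Killing takes hours, so adsorption alone may not suffice.

**Can her counts rank the guides?** No. A small spray dries in about 15 minutes, probably suppressing expression, so good guides can look inactive even at high doses.

**What should she do before choosing?** She should repeat with every phage, including the control, in hydrogel that stays moist for the broth killing time. Evidence is limited, so she should keep saline groups for comparison.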